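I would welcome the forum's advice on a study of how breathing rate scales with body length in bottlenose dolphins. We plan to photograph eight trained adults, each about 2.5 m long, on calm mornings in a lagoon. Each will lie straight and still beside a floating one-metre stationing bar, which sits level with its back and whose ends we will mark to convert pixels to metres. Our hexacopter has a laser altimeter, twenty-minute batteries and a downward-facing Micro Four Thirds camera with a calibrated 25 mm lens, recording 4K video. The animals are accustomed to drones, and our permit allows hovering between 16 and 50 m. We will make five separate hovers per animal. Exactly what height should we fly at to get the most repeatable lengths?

Your scale comes from the bar, which largely decides this. Flying higher helps when lengths depend on the altimeter, because a fixed height error matters proportionally less. With a reference in the same frame, altitude cancels out, and the precision of marking endpoints matters more.

Assuming your video uses the full 17.3 mm sensor width, the frame at 17 m spans 17 × 17.3 / 25 = 11.8 m, so the bar covers 3840 / 11.8, or about 325 pixels. At 50 m, it spans 50 × 17.3 / 25 = 34.6 m, and the bar covers 3840 / 34.6, or about 111 pixels. A one-pixel error on the bar therefore changes a dolphin's length by 250 / 325 = 0.8 cm at the lower height, against 250 / 111 = 2.3 cm at the higher.

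Could flying low cost you more than it gains? A height difference between bar and animal matters more at close range, but your bar is level with the back and the water is calm. Lens distortion should be minor with a calibrated lens and a 2.5 m animal near the centre of so wide a frame, which also leaves room for drift. Disturbance could spoil posture, but your dolphins are accustomed to drones and trained to lie straight and still. Any remaining flexion would affect measurements from every height.

None of these outweighs the gain in resolution, so fly all five hovers per animal at 17 m, which is your permit's floor plus a metre for altitude drift. I am confident that the bottom of your range is the best choice, and would expect repeat lengths within a few centimetres, though the exact spread will depend on posture and how clearly you can see the rostrum and fluke notch.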